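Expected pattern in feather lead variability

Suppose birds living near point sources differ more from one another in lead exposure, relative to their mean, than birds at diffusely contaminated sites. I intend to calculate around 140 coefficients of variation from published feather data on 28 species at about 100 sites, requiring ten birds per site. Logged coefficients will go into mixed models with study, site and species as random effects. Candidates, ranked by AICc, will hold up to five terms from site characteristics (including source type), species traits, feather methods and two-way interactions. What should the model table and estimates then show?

It helps to set the likely signal beside the noise. With ten birds, a logged coefficient of variation has a sampling error of roughly 0.3, and real differences among studies, sites and species might bring the total scatter to 0.5. If about a third of your 100 sites are near point sources, the source contrast would have a standard error of roughly 0.11, or 0.15 with clustering by study. A 1.5-fold difference in variability is 0.41 on the natural log scale, or about three standard errors.

Could a few odd coefficients decide the ranking? Feather lead is skewed, and one heavily exposed bird can inflate a site's value. However, it raises the mean along with the standard deviation, and logging compresses the result further. Even three coefficients inflated threefold, all among some 45 point-source values, would move that group's mean by only about 0.07. That could reorder nearly tied models or prop up a sparsely supported interaction, but creating or erasing a contrast of 0.4 would take well over a dozen such values acting together.

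There is also a ceiling, because ten non-negative measurements cannot give a coefficient above about 3.2, and small samples tend to miss the upper tail. Plausible values of roughly 0.4 to 1.2 sit well below that limit, so I would expect the contrast to shrink somewhat while keeping its direction.

You should therefore see source type in most or all of the leading models, carrying high summed Akaike weight, with a positive estimate for point sources relative to diffuse sites. For a difference near 1.5-fold, dropping it would cost very roughly 5 to 12 AICc units, and its interval should exclude zero. Several models will probably lie within two units of the best, differing in their weaker terms. Exponentiate the source contrast to get the ratio of coefficients, averaging over any interacting factor.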